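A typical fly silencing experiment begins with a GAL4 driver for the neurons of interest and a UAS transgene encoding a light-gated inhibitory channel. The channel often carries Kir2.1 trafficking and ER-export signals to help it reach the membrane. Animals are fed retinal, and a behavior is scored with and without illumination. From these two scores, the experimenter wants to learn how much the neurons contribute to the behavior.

Most people would choose 20xUAS for strong expression and subtract the lit score from the unlit one. Consider what produces those scores.

Let B be normal performance, S the loss caused by silencing, and D the portion of that loss the construct already causes in darkness. Then:

unlit = B − D

lit = B − S

unlit − lit = S − D

The difference can be significant while underestimating S. Finding D requires an independent estimate of B, so compare unlit, retinal-fed experimental animals with driver-only and effector-only controls.

If they differ, exclude stray light. For a bistable channel, also apply closing light and retest. If the gap remains, lower expression until the baseline is normal and inhibition is still adequate.

D depends on the protein and can be negligible. With these signals, the bistable anion channel Aion can impair unlit behavior at 20xUAS, so start at 5xUAS, which can suffice for silencing. That advice rests on one neuron type. For the potassium channelrhodopsin KCR1, start with the validated 20xUAS lines, since 5xUAS is untested. Measure D either way.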